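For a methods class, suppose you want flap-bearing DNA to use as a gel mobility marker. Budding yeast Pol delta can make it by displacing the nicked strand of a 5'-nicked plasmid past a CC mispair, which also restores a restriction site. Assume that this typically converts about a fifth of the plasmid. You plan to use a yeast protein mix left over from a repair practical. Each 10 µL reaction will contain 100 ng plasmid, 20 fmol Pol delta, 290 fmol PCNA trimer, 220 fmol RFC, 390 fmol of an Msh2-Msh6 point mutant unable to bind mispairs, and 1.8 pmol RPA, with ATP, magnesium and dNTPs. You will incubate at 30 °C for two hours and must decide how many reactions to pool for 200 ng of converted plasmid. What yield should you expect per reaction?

The simple estimate is 100 ng × 0.2 = 20 ng per reaction, so 200 ÷ 20 = 10 reactions. That holds if your leftover mix behaves like the Pol delta reaction behind the one-fifth figure.

Could the flap be lost? You list no Rad27, Dna2, Exo1 or ligase, so it should persist. RPA should help by coating the displaced strand, and RFC, ATP and dNTPs supply what clamp loading and synthesis need. Poor recognition of CC is irrelevant, because the polymerase simply copies the intact strand.

The Msh2-Msh6 mutant is harder to dismiss. It looks inert because it cannot bind mispairs, but Msh6 binds PCNA through a separate N-terminal motif, which a mispair-binding mutation should leave intact. That motif uses the same pocket on PCNA as Pol delta does. You have 390 ÷ 20 = 19.5 times as much mutant as polymerase, and 390 ÷ 290 = about 1.3 mutant complexes per clamp.

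Each clamp has three pockets, and Pol delta binds loaded PCNA tightly, so complete inhibition does not follow. However, strand displacement involves repeated stalling, dissociation and rebinding, which gives a competitor many opportunities. Two hours might compensate, but nothing stated shows that it would. The mix could even extend an ordinary primer well while failing to displace as far as the mispair.

I would therefore expect less than 20 ng per reaction, possibly much less, and would not commit to pooling ten. I am only moderately confident of a shortfall, since the competition is an inferred risk and these amounts cannot tell us its size.

Run one reaction with the actual mix first, measure the fraction with the restored restriction site, and divide 200 ng by that yield. For example, 5% conversion would give 100 × 0.05 = 5 ng and require 200 ÷ 5 = 40 reactions. If the proteins are available separately, leave out Msh2-Msh6, which this product does not need.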